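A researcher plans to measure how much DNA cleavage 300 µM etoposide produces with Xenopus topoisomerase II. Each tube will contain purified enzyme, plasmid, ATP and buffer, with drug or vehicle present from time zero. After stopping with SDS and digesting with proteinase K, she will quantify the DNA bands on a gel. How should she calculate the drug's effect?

These tubes contain purified enzyme and plasmid, with no nuclei, Cdc7 kinase or damage checkpoint. Timing becomes a concern in Xenopus egg extract, where etoposide added with sperm stunts nuclei and lowers chromatin Cdc7, a loss that outlasts checkpoint inhibition. That outcome varies by laboratory, which is why extract users compare addition times. Here, the calculation follows from cleavage alone.

1. Topoisomerase II cuts and reseals DNA, and etoposide inhibits resealing.
2. SDS captures the cleaved complexes, and proteinase K removes the attached protein.
3. A plasmid with one double-strand cut therefore runs as a full-length linear molecule.
4. With signals proportional to DNA mass and little multiple cutting, the fraction carrying such a cut is F = L/T, where L is linear DNA and T is total DNA in the lane.
5. Subtracting background gives the drug's effect, ΔF = F(etoposide) − F(vehicle).

No term depends on building a nucleus or recruiting Cdc7. She should add etoposide at time zero as planned and report ΔF.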